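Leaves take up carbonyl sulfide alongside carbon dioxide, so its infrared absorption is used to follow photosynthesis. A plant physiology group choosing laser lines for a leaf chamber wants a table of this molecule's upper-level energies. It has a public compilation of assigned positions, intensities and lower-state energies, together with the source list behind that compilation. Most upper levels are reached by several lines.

Absorption adds a photon's energy to the lower level, so each line gives E′ = E″ + ν. This sum does not involve the branch letter. The group it enters does, because P, Q and R imply J′ = J″ − 1, J″ and J″ + 1.

Suppose a fraction f of a group's lines carry a J′ that is one too high. Each lies about 2BJ too low, where B is the rotational constant, so the mean falls by about 2BJf. For B ≈ 0.2 cm⁻¹, J = 30 and f = 1/3, that is 4 cm⁻¹, even with perfect positions.

Lines must therefore be identified by what a wrong letter leaves intact. Pair compilation and source on exact lower state, position within 0.005 cm⁻¹ and consistently scaled intensity within a factor of two. Where unique pairs have conflicting upper labels, choose the allowed trusted level that reproduces E″ + ν. Repair branch and parity, then average the empirical lines.

Widespread mislabelling is known from one isotopologue of a different molecule. Counting the conflicts shows whether it matters here.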